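In an E. coli plasmid library of peptides with 50 random residues, distinct sequences can include families of near-identical relatives that pass read filters and recur in every replicate of a pooled competition. Most families have one member, but the largest can hold about a fifth of the retained sequences. Hit rates and regressions usually treat each sequence as an independent draw. If relatives have similar fitness, this counts the same evidence repeatedly, narrowing intervals and letting one family skew the result.

Chance cannot explain such close matches. Unrelated sequences with L random positions and residue frequencies p differ at about L(1 − Σp²) positions, roughly 0.94L. Possible sources are mutation during growth, nonrandom library construction, or recurrent PCR or sequencing errors from an abundant clone. Clustering is appropriate whichever is responsible. How common large families are in other libraries or hosts is not established, but clustering is cheap, so do it there too.

Counting each sequence is still right when every cluster is a singleton, when you are comparing verified, deliberately designed variants, or when independently drawn short peptides resemble each other only by chance.

One way to find families is single-linkage clustering on Hamming distance, the number of mismatched residues, including mutations in constant flanks. For 50 random residues, try cutoffs from 6 to 29 and choose one where membership is stable. Then tabulate family sizes and count the hits in the largest families.

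For a hit rate, you can represent each family by its most precisely measured member, the one with the highest weight w = 1/SE² for fitness. Divide the number of significantly rising representatives by the number of families, and base the interval on those counts. This rate describes only detectable families, since a five-read filter can discard all but about one peptide in a thousand, probably favoring the less harmful ones.

For regressions, one approach is to include family as a random effect and confirm conclusions with one representative per family, although discarding members may cost power. To obtain R², you can collapse each family to its weighted mean, Σwx/Σw, where x is fitness or a predictor. Give that point weight Σw, which still lets a large family weigh heavily.

Before estimating anything, cluster your sequences by similarity. Then report both sequence and family totals, and calculate hit rates, intervals and regressions with families as the independent units.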